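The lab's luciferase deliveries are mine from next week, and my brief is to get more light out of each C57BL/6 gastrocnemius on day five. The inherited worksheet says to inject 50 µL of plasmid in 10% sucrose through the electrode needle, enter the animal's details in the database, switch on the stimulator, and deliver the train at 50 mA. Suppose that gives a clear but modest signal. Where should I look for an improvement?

Most people would turn up the current first, and I'm tempted too. But the worksheet has me typing and starting equipment with the bolus already in the leg. In this muscle, the low conductance produced by sucrose is short-lived, and a minute's hold before constant-current pulses takes away around half the expression. Late pulses still beat injection alone by a long way, so a clear signal wouldn't alert me.

More current could bring the voltage back up, but it adds charge and heat and may not bring expression back with it. That is something to try when a wait can't be avoided, and mine can.

I'll move the database entry and instrument setup to the top of the sheet. Five 4 ms square pulses at 50 mA, capped at 120 V, will be ready before I touch the needle. Then I'll pass the first electrode through the fascia, inject, go in the final 2 mm and pulse right then, with the current left at 50 mA.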